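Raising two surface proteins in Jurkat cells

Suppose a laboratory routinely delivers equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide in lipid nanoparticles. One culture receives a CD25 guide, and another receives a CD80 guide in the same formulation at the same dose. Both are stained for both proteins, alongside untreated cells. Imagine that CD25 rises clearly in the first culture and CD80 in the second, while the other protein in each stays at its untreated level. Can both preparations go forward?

Both can go forward as they are. A rise over untreated cells is misleading when the mix produces it regardless of which guide is present. This can happen in J-Lat cells, where excess MPH can activate the HIV LTR reporter without a targeting guide. It is the reason guides are normally judged against a scrambled MS2-loop guide in an otherwise identical mix.

Here, each culture already supplies that comparison for the other. The cells given the CD80 guide receive just as much MPH, dCas9-VP64, looped guide and lipid as those given the CD25 guide, yet their CD25 stays at baseline. If any shared ingredient were raising CD25, by whatever mechanism, it would do so in both cultures. The same reasoning applies to CD80. Each rise therefore depends on its own guide, and the straightforward reading is correct.

Reducing MPH would have no background to remove at these two genes, and it could weaken activation. Accept both guides and continue with the established equal-mass formulation.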